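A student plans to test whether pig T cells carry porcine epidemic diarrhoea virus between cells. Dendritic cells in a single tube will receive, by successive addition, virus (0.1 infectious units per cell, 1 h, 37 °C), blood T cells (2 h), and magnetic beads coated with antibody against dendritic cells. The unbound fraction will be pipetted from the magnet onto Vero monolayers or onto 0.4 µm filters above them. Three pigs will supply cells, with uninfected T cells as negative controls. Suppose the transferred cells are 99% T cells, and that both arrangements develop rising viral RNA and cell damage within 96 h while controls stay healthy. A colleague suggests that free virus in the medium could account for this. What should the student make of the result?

If the conclusion that T cells carry virus were wrong despite clean controls, the likely source would be the separation. Everything is added successively to one tube, with no wash. The magnet removes dendritic cells, leaving the T cells in the original virus-containing liquid. The 99% purity describes only the cells, and uninfected controls cannot reveal carryover because they never contained virus.

The amount is likely to be ample. As a rough example, a million dendritic cells would receive 100,000 infectious units. Even if only 1% remained free and infectious after three hours, 1,000 units would reach permissive Vero cells, with 96 hours to amplify. Virions of roughly 0.1 µm pass through 0.4 µm pores, so carryover predicts infection in both arrangements. Release from T cells would look the same.

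The colleague is right: residual inoculum is sufficient to explain the result, which neither demonstrates nor excludes T-cell carriage. The student should wash the dendritic cells before adding T cells, wash the recovered T cells thoroughly, and compare them with their final cell-free supernatant and with a virus-exposed preparation processed without T cells. Infection from washed T cells clearly exceeding both controls would support carriage, and only then would the filter test the need for contact.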